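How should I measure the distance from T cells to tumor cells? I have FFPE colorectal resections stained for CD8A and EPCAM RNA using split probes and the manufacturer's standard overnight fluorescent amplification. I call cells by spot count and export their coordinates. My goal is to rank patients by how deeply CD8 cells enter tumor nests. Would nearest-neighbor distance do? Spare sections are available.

It can, but validate the cell calls first. Your stain sounds like HCR, where overnight exposure to the standard 60 nM hairpins can leave nonspecific spots. A tumor cell wrongly called CD8A-positive looks like an infiltrating lymphocyte, so a tumor that excludes T cells could rank as infiltrated.

Use your spare sections to try 6 nM per hairpin, a 500-fold dilution of 3 µM stock, while retaining 12 to 16 hours of amplification. A briefer reaction is the tempting fix, but it makes genuine spots harder to see in FFPE tissue.

Evidence for dilution is limited to one lab's optimization. Run 20 and 60 nM beside it, give every concentration a no-probe control, and put all the images through your pipeline. Any T cells called in those controls are false, and a section lacking hairpins shows whether autofluorescence is responsible. Restain at the lowest concentration that keeps known lymphocytes detectable.

Finally, discard cells that are bright in an unused channel, and confirm that CD8A calls are small, round and seldom EPCAM-positive. Then calculate your distances.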